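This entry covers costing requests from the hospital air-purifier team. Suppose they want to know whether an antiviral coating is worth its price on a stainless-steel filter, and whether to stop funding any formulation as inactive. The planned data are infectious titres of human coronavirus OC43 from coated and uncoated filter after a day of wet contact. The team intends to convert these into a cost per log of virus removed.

Costing normally uses bare minus coated, but bare filter itself loses about 4.5 log of recoverable OC43, so zero need not mean inactive.

1. Incubate inoculated plastic dishes alongside for the same day, because they show natural decay alone.
2. Using mean log₁₀ titres, calculate plastic minus bare to see what steel already provides.
3. Report plastic minus coated as nonstandard whole-filter performance, since it does not isolate the coating.
4. Cost only bare minus coated. Even if a coating has hidden activity, pay for wet protection only where it beats steel.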